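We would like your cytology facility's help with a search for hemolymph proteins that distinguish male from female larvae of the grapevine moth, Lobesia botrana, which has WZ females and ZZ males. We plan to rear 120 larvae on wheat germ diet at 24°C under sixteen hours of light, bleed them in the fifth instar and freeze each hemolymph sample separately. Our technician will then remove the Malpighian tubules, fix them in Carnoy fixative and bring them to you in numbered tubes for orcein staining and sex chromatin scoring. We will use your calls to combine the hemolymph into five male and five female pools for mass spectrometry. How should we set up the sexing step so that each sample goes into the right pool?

What would I actually be scoring? In many moths, the W copies in polyploid tubule nuclei form a dense body, so the usual rule calls larvae with a body female and those without one male.

Could a female look male? Poor fixation could do that, but I can reject unreadable preparations, and fifth-instar tubules should be amply polyploid. The harder problem is that having a W does not guarantee a compact body. A partly euchromatic or rearranged W may stay dispersed, and this varies among species and strains. Nothing you describe establishes that the marker works in your colony, so I risk putting females into male pools from technically perfect slides.

Could a male look female? Other heterochromatin might mimic a body, although a stray clump would rarely recur across many nuclei.

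Would I notice mistakes? An all-male result would be obvious, but partial failure could pass for a modestly skewed sex ratio. Rescoring would repeat the error, and pooling would irreversibly dilute the protein differences you want.

Is there an independent indicator? By the fifth instar, male tortricids normally have paired testes lying dorsally near the fifth abdominal segment, distinguishable from the much smaller ovaries. Your technician is already opening each larva, so looking adds little work, and prior bleeding means it cannot contaminate the hemolymph. That evidence would be lost if only the tubules were kept.

What would I set up, then? I would have the technician record gonadal sex at every dissection, under the same number as the hemolymph and tubules. My first precaution would be to score about twenty spare larvae blind against their gonads before the main collection. If the methods agree, my second would be to pool only individuals with concordant calls. If chromatin fails that trial, I would drop it and assign by gonads.

How sure am I? I am confident that clearly identified gonads will give correct pools, but uncertain about chromatin alone until that comparison is done.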